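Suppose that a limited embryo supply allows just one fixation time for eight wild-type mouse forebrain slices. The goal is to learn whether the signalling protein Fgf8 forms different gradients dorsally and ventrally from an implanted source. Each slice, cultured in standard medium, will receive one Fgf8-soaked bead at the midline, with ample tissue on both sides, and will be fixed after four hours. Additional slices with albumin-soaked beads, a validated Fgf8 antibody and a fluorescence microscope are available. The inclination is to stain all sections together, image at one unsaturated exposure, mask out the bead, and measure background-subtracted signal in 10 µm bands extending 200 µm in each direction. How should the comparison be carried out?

An Fgf8 antibody will recognise the tissue's own protein as well as that released by the bead. Embryonic forebrain makes Fgf8 in restricted territories at and near the midline, and these are not symmetrical along the dorsoventral axis. A native source on one side could therefore make the bead's gradient look higher or longer there, or cancel a true difference. Subtracting one background value cannot remove a signal that varies with position. If the bead contributes 20 units on each side, while native protein and autofluorescence add 15 on one and 5 on the other, equal spread reads as 35 against 25. A heavily loaded bead may dominate nearby, but the faint tails remain vulnerable.

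The single fixation time matters less. Four hours cannot establish a steady state or separate diffusion from clearance, but the question is only whether the profiles differ, and both sides share the same elapsed time. An effective diffusion coefficient of even 1 square micrometre per second gives a spread of about 170 µm, which suits the measuring range.

Differences in bead loading or staining could obscure an effect across slices, but each bead supplies both directions, so a paired comparison largely cancels them. Glare from the bead could flatten the nearest bands, although masking and a common unsaturated exposure should deal adequately with that.

The comparison should therefore use the proposed staining and bands, with the albumin-bead slices supplying the background. Match them for stage, section level and bead position, and culture, stain and image them alongside the others. Subtract their mean dorsal profile from each dorsal profile and their mean ventral profile from each ventral one, band by band. Then compare near-bead intensity and decay distance between sides, treating the eight slices as the replicates and including the uncertainty in the controls. Native Fgf8 is a credible risk of unknown size, and an asymmetry that survives this correction can be attributed to the implanted source with reasonable confidence.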